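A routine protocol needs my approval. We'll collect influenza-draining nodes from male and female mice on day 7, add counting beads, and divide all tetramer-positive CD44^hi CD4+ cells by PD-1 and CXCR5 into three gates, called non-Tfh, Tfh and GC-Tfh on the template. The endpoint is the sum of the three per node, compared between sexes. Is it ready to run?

The template equates a staining pattern with a cell type, and such names can fail when an earlier stage looks the same. Day 7 precedes germinal centers (GCs), and PD-1^hi CXCR5^hi cells can then carry just intermediate Bcl6, far below mature GC-Tfh levels. The evidence across labs is mixed, so anyone claiming that identity should check Bcl6 intensity and confirm that GCs exist.

For this to hurt us, though, our answer would have to depend on which name a cell receives. We're adding the gates together. A cell wrongly called GC-Tfh is still an antigen-specific CD4+ cell, counted exactly once, and renaming the entire high gate would leave every total unchanged.

I'll approve the plan without extra stains or harvests, and report the result as total tetramer-positive responding CD4+ cells per node.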